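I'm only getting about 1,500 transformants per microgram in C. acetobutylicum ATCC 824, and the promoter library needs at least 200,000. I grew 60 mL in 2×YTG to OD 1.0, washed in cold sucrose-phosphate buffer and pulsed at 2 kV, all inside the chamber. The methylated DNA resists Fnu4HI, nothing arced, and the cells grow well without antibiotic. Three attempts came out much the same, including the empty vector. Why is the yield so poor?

The likeliest limit is harvesting at OD 1.0. Around 1,500 per microgram is ordinary for ATCC 824 at that density, and your controls argue against restriction or insert toxicity.

Younger cells may take up DNA much more readily. From a fresh spore-derived culture, harvest 300 mL at OD 0.2 to 0.25, wash twice in ice-cold buffer and resuspend in 1.5 mL. Add DMSO to 10% and promptly pulse 590 µL per cuvette. The gain can be large but doesn't hold everywhere, so first compare with your usual preparation using empty vector and equal recovery times, plating tenfold dilutions.

Next, check the pulse. The usual settings are 2 kV, 25 µF and infinite resistance in a 4 mm cuvette, so a 200 Ω setting could be shortening yours. Try 1.8 to 2.5 kV and plate dilutions without antibiotic, since heavy killing calls for a gentler pulse. Finally, recover for about four hours in warm, reduced medium, and keep erythromycin plates near pH 6.5 if that is your selection, because it works poorly in acid.

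Then test 1, 5 and 10 µg per cuvette and compare total colonies. If yield stays linear, even your present efficiency reaches 200,000 with about 135 µg, or 27 cuvettes at 5 µg each. A thirtyfold gain reduces that to one. Pool several days' transformations if necessary, counting each straight after recovery, because longer outgrowth inflates the count with siblings.

Make sure the library also keeps its diversity through the methylating E. coli strain, ideally with two million or more colonies.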